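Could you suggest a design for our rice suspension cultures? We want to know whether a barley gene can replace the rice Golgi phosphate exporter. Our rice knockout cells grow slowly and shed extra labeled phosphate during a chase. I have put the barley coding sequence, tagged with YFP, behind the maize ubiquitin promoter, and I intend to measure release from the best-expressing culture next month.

A quick run on that culture could label a functional barley protein inactive. Knockout cells apparently secrete phosphate stranded in the Golgi. Strong overexpressors can lose just as much, probably through a little transporter at the plasma membrane, even when they grow well and the YFP looks correctly placed.

Make the replacement test with the rice gene's own promoter. Choose at least two independent lines in the knockout background with transcript levels near that of the normal rice gene. Alongside wild type and knockout, load them with tracer for about two hours, wash cold, and chase in unlabeled phosphate. Divide medium counts by medium plus cell counts. A return to the wild-type fraction shows that barley substitutes for rice.

Use the ubiquitin construct to ask separately whether excess protein drives export. Put it into wild-type cells, with an empty vector control, where a rise cannot mean failed replacement. Check that sulfate release is unchanged, and search for dim YFP against a plasma membrane marker in protoplasts. Only some Golgi transporters have this effect, so yours needs its own test.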